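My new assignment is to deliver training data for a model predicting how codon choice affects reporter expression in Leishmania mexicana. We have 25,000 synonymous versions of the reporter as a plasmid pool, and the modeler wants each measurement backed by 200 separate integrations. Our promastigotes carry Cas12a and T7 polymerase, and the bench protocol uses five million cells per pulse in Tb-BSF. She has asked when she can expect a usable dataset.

Her model needs five million founders, which means around 2,000 routine pulses, so I cannot schedule it that way. Pairing Cas12a cutting with Lonza's Basic Parasite Nucleofector kit should raise efficiency about twentyfold, to roughly 1%. Five densely loaded cuvettes could then do it in one session.

I will use the kit's reagent and cuvettes, pulsing 10⁸ cells with 10 µg of donor and 10 µg of 18S crRNA template in 120 µL on X-001. I will give her a date once limiting dilution from one trial cuvette confirms the yield.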